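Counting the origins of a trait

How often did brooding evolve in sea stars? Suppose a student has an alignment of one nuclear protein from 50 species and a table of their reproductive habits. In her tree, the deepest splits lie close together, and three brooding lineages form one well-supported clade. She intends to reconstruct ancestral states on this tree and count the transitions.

Any inference of a single origin depends on that clade, which might merely collect little-changed proteins whose faster relatives were pulled together elsewhere. Bootstrap values cannot reveal this. First order the species by two measures that ignore her topology: unique changes at conserved positions, and how often random sequences join them in parsimony searches. Discard the strongest attractors and measure again, about four times, to uncover moderately fast lineages. If the brooders persistently come out least diverged, their clade may be real but cannot establish one origin. Leave the count open until other genes or shared indels corroborate it.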